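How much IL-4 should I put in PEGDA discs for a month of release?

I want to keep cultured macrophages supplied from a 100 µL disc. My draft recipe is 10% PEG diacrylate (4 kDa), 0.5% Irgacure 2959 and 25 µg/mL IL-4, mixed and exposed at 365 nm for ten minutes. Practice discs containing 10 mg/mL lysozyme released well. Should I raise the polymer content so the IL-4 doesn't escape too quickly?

Your bigger risk is that almost nothing detectable comes out, perhaps under 2%. Curing radicals probably damage or tether a limited amount of protein. Concentrated lysozyme hides that loss, but your IL-4 is 400 times more dilute. Add it after curing.

1. Replace the IL-4 in your recipe with 5% 3-sulfopropyl acrylate potassium salt (SPAK), and cure with oxygen excluded. Its negative charge holds positively charged IL-4, stretching useful release from days to weeks.
2. Wash each disc in 5 mL PBS for five days at 37 °C, sterilise, and rinse three times.
3. Soak each in 500 µL of 2 µg/mL IL-4 for 24 hours at 37 °C.
4. Move it to 2 mL serum-containing medium. Replace this at 2, 4 and 6 hours, daily through day five, then every two to five days, saving samples for ELISA.

Uptake is the mass offered minus that left in the soak and rinses, corrected with a gel-free tube. Divide cumulative released mass by uptake, and check late samples on cells against equally concentrated fresh IL-4.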